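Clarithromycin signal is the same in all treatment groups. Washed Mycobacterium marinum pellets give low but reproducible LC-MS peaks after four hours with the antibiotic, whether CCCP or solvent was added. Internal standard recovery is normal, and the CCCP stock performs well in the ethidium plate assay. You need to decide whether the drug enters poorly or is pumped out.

Leave both explanations open, and do not default to ATP-driven export. A proton-driven pump can escape detection at a CCCP dose that works for ethidium. Evidence for this is limited to one drug, transporter and species, so check your system as follows.

1. Select transporters across families whose knockdown sensitizes cells. Induce CRISPR interference for 18–24 hours, including non-targeting and same-family non-hit controls.
2. Split the cultures and fix one portion for an hour in paraformaldehyde, at 4% for LC-MS or 2% for ethidium.
3. Proceed only if CCCP raises ethidium solely in live cells and a known wall defect raises it in both portions.
4. Incubate with 20 µM clarithromycin for four hours, wash twice cold, and measure accumulation per optical density.
5. Divide depleted by undepleted values within each portion. A reproducible rise restricted to live cells favors efflux. A shared rise favors a permeability defect, although efflux may coexist.
6. Add back guide-resistant active or inactive transporter at similar levels, with its operon partner. Require that only active protein lowers accumulation, since inactive protein can partly rescue growth.

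Distrust the fixed comparison if drug uptake or breakdown requires metabolism.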